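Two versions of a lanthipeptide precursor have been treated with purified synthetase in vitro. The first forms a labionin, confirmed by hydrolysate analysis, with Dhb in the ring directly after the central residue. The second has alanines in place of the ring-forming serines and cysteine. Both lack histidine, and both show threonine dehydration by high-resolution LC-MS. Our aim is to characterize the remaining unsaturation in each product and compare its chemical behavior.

A hasty reading of thiol labeling would report residual dehydroalanine in the cyclized product and no Dhb in the linear one. Both conclusions could be false, since labionin can activate otherwise sluggish Dhb, probably through distortion that outweighs crowding by the quaternary carbon. We will expose 10 µM peptide to 10 mM β-mercaptoethanol (20 mM Tris, pH 8.0, 37 °C) and calculate adduct/(adduct + unreacted) at one and five hours. A single growing adduct, even above 70%, will be considered consistent with activation. Since generality is unestablished, that assignment requires a much slower linear control.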